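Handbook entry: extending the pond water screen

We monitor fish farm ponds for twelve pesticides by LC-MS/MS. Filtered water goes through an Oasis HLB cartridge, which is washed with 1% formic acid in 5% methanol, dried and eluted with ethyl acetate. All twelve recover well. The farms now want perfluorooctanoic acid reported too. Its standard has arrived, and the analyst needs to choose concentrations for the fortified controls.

Most people would copy the pesticides' spike levels. However, HLB run this way can lose nearly all of certain acids while everything else recovers.

1. Spike pond water before and after extraction, in triplicate, on HLB and Bond Elut Plexa. The limited evidence comes from urine, so water needs checking.
2. Divide the before area by the after area, because this isolates recovery, which can differ tenfold between sorbents.
3. Include every pesticide, since polar neutrals may favor HLB.
4. Choose the cartridge before the concentrations, because bigger spikes cannot rescue real samples.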